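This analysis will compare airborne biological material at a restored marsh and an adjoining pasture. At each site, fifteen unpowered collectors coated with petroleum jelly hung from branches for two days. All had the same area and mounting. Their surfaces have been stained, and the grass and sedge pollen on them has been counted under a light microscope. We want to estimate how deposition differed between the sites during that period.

Coatings become a concern when the catch must undergo DNA extraction and PCR. For airborne vertebrate DNA, greasy gauze can yield fewer taxa than dry cotton extracted with DNeasy Blood & Tissue. Our grains were identified visually, so no extraction or amplification stands between capture and count, and the jelly simply holds them in place. We will therefore use every collector as planned. We will divide each count by the area examined and the days exposed, then report site means and their difference with a confidence interval, treating collectors as replicates.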